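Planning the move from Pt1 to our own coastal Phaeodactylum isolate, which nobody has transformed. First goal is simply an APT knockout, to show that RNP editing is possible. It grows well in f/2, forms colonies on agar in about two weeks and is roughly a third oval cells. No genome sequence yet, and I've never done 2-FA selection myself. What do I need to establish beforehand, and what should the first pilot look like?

Establish 2-FA sensitivity and your isolate's APT sequence first. You don't need a genome.

- Start from a single colony, ideally axenic, and record its morphotype. Oval cells clump and stick, which complicates counting and cloning.
- Plate your intended selection density on 0, 2.5, 5, 10, 20 and 40 µM 2-FA, alongside Pt1, for which 10 µM is usual. Include 5 mg/L adenine throughout this series, and choose the lowest dose that stays clean for four weeks. Adenine itself inhibits wild type, so check viability on plain agar. Make sure the DMSO stock is fully dissolved.
- Amplify and sequence APT with primers designed from Pt1. Choose two early exon guides matching both alleles, and check that they cut the PCR product.

For the pilot, I'd use biolistics, with Pt1 in parallel. Spread about 10^8 exponential cells per plate on half-salinity f/2 agar. Start with 4 to 8 µg total Cas9 RNP per shot on 0.6 µm gold, at 1,550 psi. Do five shots per strain, plus two without RNP. Allow two to four days of recovery on plain medium, then divide each shot across several selection plates. Keep the adenine in these even if it harms your wild type, because it improves knockout recovery. Once you have enough colonies, check the gain in your isolate by splitting a transformation between plates with and without it.

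Wait up to six weeks, restreak and sequence, since resistance alone could be spontaneous. Expect only a handful of colonies. If only Pt1 works, test delivery with a zeocin resistance plasmid and vary pressure and distance. If neither works, check RNP activity and coating.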